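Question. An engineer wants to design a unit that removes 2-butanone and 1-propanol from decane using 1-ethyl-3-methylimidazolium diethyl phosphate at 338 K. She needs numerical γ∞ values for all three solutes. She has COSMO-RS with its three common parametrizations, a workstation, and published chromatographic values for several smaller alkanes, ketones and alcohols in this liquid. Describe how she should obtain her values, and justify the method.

Model answer. She must choose among cheaper and dearer versions of one model, and needs magnitudes for chemically different compounds. Cost is a poor guide in such cases. Improving the first stage of a calculation may redistribute the error among compound classes without removing it, probably because a later, cruder stage governs accuracy.

Here the first stage is quantum chemistry and the later one is the interaction model. With pyrrolidinium and morpholinium diethyl phosphates, BP-TZVPD-FINE can overestimate alkanes about tenfold, especially long ones. If her liquid behaves alike, using FINE throughout would exaggerate selectivity and hide losses of decane into the solvent. This is a suspicion, since her cation differs and findings vary between laboratories.

Her starting assumption should be BP-SVP-AM1 for decane, because in those related liquids the cheapest level comes nearest for hydrocarbons. It runs low, but less so than BP-TZVP. For the ketone and alcohol she should start with FINE, which suits those families and ethers best.

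To check, she should predict the published solutes at all three levels, generating ions and solutes at the level matching each parametrization. If the ions are separate components, she must halve γ∞ unless the software has done so. For each family she should adopt the level with the smallest root mean square of ln(predicted/measured), and then confirm that the design tolerates the error that remains.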